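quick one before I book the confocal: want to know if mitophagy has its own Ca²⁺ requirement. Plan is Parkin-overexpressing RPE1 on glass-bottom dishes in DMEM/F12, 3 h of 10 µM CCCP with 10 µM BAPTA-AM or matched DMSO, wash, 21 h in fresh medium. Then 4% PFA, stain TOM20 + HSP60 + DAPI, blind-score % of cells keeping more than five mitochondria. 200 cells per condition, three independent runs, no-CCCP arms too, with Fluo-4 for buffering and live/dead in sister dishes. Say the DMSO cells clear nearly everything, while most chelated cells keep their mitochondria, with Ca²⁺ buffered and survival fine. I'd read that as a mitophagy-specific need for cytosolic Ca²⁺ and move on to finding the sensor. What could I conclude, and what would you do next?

Retained mitochondria could have several explanations, so let's follow the dish through. DMSO is matched, the no-CCCP arms reveal effects of the chelator alone, and the survival check makes selective death unlikely. TOM20 can disappear through proteasomal degradation without mitophagy, but matrix HSP60 covers that. Fixation is shared and shouldn't create such a large difference. We can reasonably believe that clearance is impaired.

What else does BAPTA-AM do? Ester cleavage releases formaldehyde and acetate, and traps the chelator at concentrations potentially far above those in the medium, so washing doesn't promptly end exposure. BAPTA also binds zinc and iron, and can disturb microtubules and glycolysis independently of calcium. That matters particularly with CCCP, because uncoupled cells depend on glycolysis for the ATP that ubiquitination and engulfment require. Cells could stay alive yet fail to clear mitochondria. Fluo-4 confirms calcium buffering, but doesn't show that buffering caused the failure.

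Even if calcium is responsible, we have to ask where it acts. Autophagosome formation and lysosomal fusion both involve local calcium signals, and they serve all sorts of cargo. Blocking either would leave mitochondria behind at 24 hours, exactly as blocking a dedicated mitophagy sensor would. Nothing in this design measures another cargo, so we can't distinguish those explanations, and a sensor search could simply lead us to shared autophagy machinery.

I would conclude only that BAPTA-AM impairs CCCP-induced mitochondrial clearance in these cells, and I'm confident the stronger reading risks overreach. Before hunting a sensor, we should add two comparisons. First, run a similarly loaded AM analogue with much weaker calcium affinity, confirming that it leaves calcium signals largely intact. Second, measure starvation-induced autophagic flux under the same BAPTA-AM schedule, using LC3-II with and without bafilomycin. If the analogue permits clearance and general flux survives, a mitophagy-specific calcium requirement becomes worth pursuing. If the analogue blocks clearance, we should suspect chemical side effects, and if flux fails, a shared defect.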